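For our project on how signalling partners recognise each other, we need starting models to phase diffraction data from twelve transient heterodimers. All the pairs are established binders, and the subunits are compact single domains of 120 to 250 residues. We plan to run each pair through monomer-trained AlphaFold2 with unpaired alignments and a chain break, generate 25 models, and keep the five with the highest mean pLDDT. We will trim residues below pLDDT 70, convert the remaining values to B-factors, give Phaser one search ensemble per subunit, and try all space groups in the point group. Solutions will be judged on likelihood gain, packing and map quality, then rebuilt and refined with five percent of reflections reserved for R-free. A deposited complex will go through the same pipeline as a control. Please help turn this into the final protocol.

The obvious worry is that monomer-trained AlphaFold2, given unpaired alignments, may dock transient partners wrongly, and mean pLDDT will hardly notice. But does the docking ever reach our result? We give Phaser each subunit separately, so the diffraction data decide how the partners sit. We need only good individual folds, and compact domains of 120 to 250 residues are where those predictions tend to be strongest.

Is each piece large enough to find? At worst, we have 120 residues out of 370, about a third of the scattering, or a sixth with two complexes in the asymmetric unit. With coordinate errors near 1 Å and data to roughly 3 Å or better, that should usually suffice, especially once the larger partner is fixed. Trimming might cost another tenth or two of the model, but those residues would have contributed little useful signal.

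Could a false interface distort the folds? It might shift a few loops or side chains, which are a small share of the atoms and will be rebuilt against the density. Averaging pLDDT over both chains could also favour a slightly poorer model of one, but we expect little spread among five confident predictions. Our deposited control may have been in the training set, so it mainly checks the mechanics, while each new solution stands on its own likelihood gain, maps and R-free.

We can go ahead as planned. For each pair, we generate 25 models, keep the top five, trim below pLDDT 70, convert to B-factors and superpose each subunit's copies into its own ensemble. We search all space groups in the point group, judge solutions on likelihood gain, packing and map quality, then rebuild and refine with five percent of reflections reserved, taking the control through the same steps.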